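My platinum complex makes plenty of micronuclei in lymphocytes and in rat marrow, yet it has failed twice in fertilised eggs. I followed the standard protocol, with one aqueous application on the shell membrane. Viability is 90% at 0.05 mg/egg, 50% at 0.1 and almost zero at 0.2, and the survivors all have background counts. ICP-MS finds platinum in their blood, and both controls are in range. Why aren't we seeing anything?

My best bet is that the day 8 application kills the embryo before the erythroblasts get enough active compound. Strong toxicity below 1 mg per egg with background counts can be a false negative, so I'd retest with a single dose on day 9. These are the causes I'd consider, in order:

1. Toxicity is capping the dose. Day 9 embryos can tolerate roughly two to ten times more of some compounds, which may be enough to reveal micronuclei. That isn't assured for yours, so find the range again, from 0.1 to about 2 mg per egg if solubility allows. Then test at least three doses up to the new limit of 40% viability, still sampling on day 11. Don't substitute dosing over days 8, 9 and 10, which can raise the total without improving detection.

2. Damaged cells aren't dividing, or you are missing their peak. Platinum crosslinks can arrest erythroblasts, and micronuclei need a mitosis. Check your existing slides for fewer polychromatic cells and a lower proportion of definitive erythrocytes, though normal proportions won't exclude arrest. If you find a fall, include 0.0125 and 0.025 mg on day 8, and sample separate eggs at 24, 48 and 72 hours.

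3. The circulating platinum is inactive. ICP-MS also counts protein-bound metal, so it doesn't prove that anything reached DNA. Measure platinum in DNA from washed blood cells, which are conveniently nucleated, and compare it with lymphocytes at a positive concentration. If yours is a platinum(IV) complex, poor reduction in the egg is also possible, so try its platinum(II) counterpart.

Check the vehicle as well. If the complex has chloride leaving groups, make it fresh in 0.9% saline, since standing in plain water produces more reactive, more toxic aquated species. Avoid DMSO stocks.

I'd reread the slides while the range-finder runs, then do the day 9 study with 12 to 15 eggs per group (up to 18 at toxic doses), both controls, daily candling and a few cisplatin doses alongside. If cisplatin also fails, suspect a limitation of the model for this class. If yours stays negative, report it as negative in eggs on both schedules at doses limited by lethality. The lymphocyte and marrow positives still stand.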